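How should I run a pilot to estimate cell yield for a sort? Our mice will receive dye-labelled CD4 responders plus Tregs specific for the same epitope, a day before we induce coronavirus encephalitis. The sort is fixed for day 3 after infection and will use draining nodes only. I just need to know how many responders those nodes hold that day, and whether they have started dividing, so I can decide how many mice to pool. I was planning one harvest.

Go ahead with one node harvest on day 3.

Extra days and organs become necessary when you want to judge whether these Tregs suppress. They raise node counts and dye dilution on day 3 while cutting numbers in spleen and brain, so the node alone gives a false impression of the overall response. You are asking only what that node contains on the day you will sort it, and a single harvest measures that directly.

Prepare a few mice exactly as you will for the sort, and process each animal's nodes separately to see the spread. Gate live CD4 responders with a marker that distinguishes them from host cells and transferred Tregs. Use counting beads to convert events into responders per mouse. Compare their dye profile with an undivided, labelled control, and take peaks of lower intensity as showing that division has begun.

Then multiply a yield from the low end of your range by your sorter's usual recovery. Divide the number of cells you need by that figure, round up, and pool that many mice.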